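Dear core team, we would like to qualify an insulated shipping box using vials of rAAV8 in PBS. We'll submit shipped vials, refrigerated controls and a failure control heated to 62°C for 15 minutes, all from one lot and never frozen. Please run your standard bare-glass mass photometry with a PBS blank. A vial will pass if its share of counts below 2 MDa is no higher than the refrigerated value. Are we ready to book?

Dear colleagues, freeze-thaw damage won't confuse the comparison, as none of the vials is frozen. Your pass rule, though, assumes that damage can only add to the reading. Where healthy material generates a background and damage quiets it, a one-sided limit can pass the worst samples.

Undamaged rAAV8 binds to our glass reversibly and gives broad low-mass counts, probably as a result of those passing contacts. After heating beyond about 60°C it sticks, probably through newly exposed VP1/VP2 regions, and the counts diminish. Your failure control could therefore beat the refrigerated vials, and a badly overheated shipment could pass. We can't assume how milder warming would affect adhesion.

Please replace that criterion before booking. Much of the signal below 2 MDa may have nothing to do with fragments, and a PBS blank cannot correct it because it arises only with capsids present. For each vial, we will supply the signed histogram and the fraction of capsid events that are unbindings. Expect roughly 40% for unheated material and about 5% or less for the failure control.

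Base any fragment limit on sedimentation velocity at 230 and 260 nm, and allow enough sample for nuclease treatment of any genome-sized peak. Please also measure the absorbance lost after a low-speed spin, since heat can create large aggregates that our photometer misses.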